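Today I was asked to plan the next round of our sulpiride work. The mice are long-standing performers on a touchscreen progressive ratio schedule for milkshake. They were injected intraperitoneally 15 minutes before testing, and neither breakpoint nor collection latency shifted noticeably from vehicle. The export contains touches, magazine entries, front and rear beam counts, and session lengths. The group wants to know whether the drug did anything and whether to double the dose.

Sulpiride enters the brain poorly, and 15 minutes is a short wait, so these highly trained mice probably had marginal exposure. That is where I would expect spontaneous activity to drop, perhaps by a quarter, with breakpoint intact. Collection latency reassures me very little, since fetching milkshake is another trained action.

My first job is therefore to calculate breaks per minute for each beam, along with magazine entries per minute. Totals would mislead because mice quit at different times. I will compare each rate with the same mouse's vehicle sessions from this experiment.

If activity is down, I will call the drug active. A decline in every zone would suggest motor suppression, whereas one confined to the screen end would suggest altered engagement. I would then pilot a delay of about 40 minutes before giving any more drug, and later check the interpretation with raclopride and its own vehicle sessions.

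My expectation rests on limited evidence from male mice, so our rates must decide. Even a clear decline would not prove a central action.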